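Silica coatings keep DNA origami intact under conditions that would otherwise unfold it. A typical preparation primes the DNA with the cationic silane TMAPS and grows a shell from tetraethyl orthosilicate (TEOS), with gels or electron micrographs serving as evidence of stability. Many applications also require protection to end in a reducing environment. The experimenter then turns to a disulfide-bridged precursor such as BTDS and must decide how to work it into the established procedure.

BTDS should take the place of TEOS completely. Blending seems to promise adjustable degradability, but TEOS can dictate the outcome when it makes up only one precursor molecule in six. The probable explanation is that it forms a protective, uncleavable network before much of the larger, slower silane is incorporated. Removing TEOS avoids this competition, at the cost of more precursor and often more time.

1. Calculate the dose for individual origami as moles of silane = origami concentration × volume × nucleobases per origami × molar excess.
2. Prime individual structures at 50 nM with a sixfold excess of TMAPS. Supply undiluted BTDS at 125-fold excess and rotate for four days. The several hours that suffice for TEOS will leave them unprotected.
3. For crystals, instead combine 40 µL (30 nM monomers) with 0.75 µL of TMAPS diluted 1:9 in methanol, and shake for 30 minutes at 4°C. Introduce about 1.9 µL of undiluted BTDS, warm in stages to room temperature over about eight hours, and continue shaking overnight.
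4. Divide the product, incubate for three hours with or without fresh 10 mM glutathione, and wash.
5. Expose both portions, together with bare and TEOS-coated controls, to magnesium-free Tris-acetate-EDTA for at least three hours.
6. Examine them by electron microscopy, or by gel for individual origami. Disassembly should be confined to bare and reduced BTDS samples. If the unreduced coating fails, repeat with a larger dose and a longer reaction.

The magnesium-free step is essential because a reduced structure can retain much of its silicon after losing its protection.

The warning about blends rests on narrow evidence, its mechanism is inferred, and results across laboratories are inconsistent. Smaller TEOS fractions, longer reduction, or conventional silica nanoparticles may behave differently. Apply steps 4 to 6 to any blended origami coating before trusting it.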